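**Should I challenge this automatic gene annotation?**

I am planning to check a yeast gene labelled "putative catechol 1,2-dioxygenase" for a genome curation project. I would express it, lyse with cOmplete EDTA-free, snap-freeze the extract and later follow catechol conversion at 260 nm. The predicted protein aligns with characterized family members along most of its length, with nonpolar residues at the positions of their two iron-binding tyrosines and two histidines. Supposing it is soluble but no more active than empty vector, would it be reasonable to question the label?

**Best answer**

Yes, and your alignment is the reason.

For a candidate with an intact active site, I would tell you to start over with fresh cells and assay unfrozen lysate without the tablet. Acdo1p from Blastobotrys raffinosifermentans can lose upwards of 90% of its activity to that cocktail and does not stay active through liquid-nitrogen freezing. A relative handled that way might look misannotated while being perfectly functional.

Your protein, however, lacks the residues that hold the catalytic iron. Intradiol cleavage depends on ferric iron bound by those tyrosines and histidines, and no change in lysate handling can supply the missing site. Adding iron will not supply it either. You can proceed with normal curation.

1. Check the gene model against the sequencing reads and any transcript evidence. Make sure that a wrong splice boundary or an assembly error is not responsible for the differences.

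2. Align the protein with several experimentally characterized intradiol dioxygenases, including fungal ones. Confirm that the regions flanking all four positions align convincingly.

3. Compare a predicted structure with a solved family member, looking for any suitable residues that might reach the metal site from elsewhere in the chain.

4. Look at the closest homologues. Shared substitutions would argue against an error peculiar to your sequence, and a characterized homologue might suggest another function.

5. Write the curation note around the absent ligands. If you mention a flat assay, describe the preparation and give it no weight, because that negative alone would be inconclusive. Your argument does not need it, so there is no need to repeat the lysis.

With the sequence confirmed, withdraw the specific enzyme assignment and describe the product as an intradiol dioxygenase-like protein of unknown function that lacks the conserved iron site.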